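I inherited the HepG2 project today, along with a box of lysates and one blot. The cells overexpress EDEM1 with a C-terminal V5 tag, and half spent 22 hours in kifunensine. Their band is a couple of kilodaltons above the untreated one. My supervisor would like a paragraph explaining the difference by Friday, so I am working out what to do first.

I must first see whether the difference survives removal of the N-glycans. I will denature both lysates, incubate each with and without PNGase F, and load one gel with the digested pair side by side. I also need to verify that digestion went to completion.

It is tempting just to write "extra mannose," since that could supply 1–3 kDa. But EDEM1 is slow to lose its signal sequence, and keeping that would supply 2–4 kDa. My blot cannot distinguish them. After many hours of high-dose kifunensine, overexpressed EDEM1 can trail its control even when deglycosylated. Support for that is narrow, so I won't assume it holds in our cells.

If the digested bands line up, my paragraph will attribute the shift to N-glycans. If they don't, I will say mannose alone is insufficient and estimate its share by subtracting the remaining gap from the original one. Delayed signal cleavage would go in as a hypothesis only, pending something direct like N-terminal mass spectrometry.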